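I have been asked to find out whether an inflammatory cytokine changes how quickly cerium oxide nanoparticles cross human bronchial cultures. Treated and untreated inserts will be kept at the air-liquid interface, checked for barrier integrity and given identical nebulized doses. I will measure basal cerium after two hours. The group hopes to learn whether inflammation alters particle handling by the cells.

Using one cell type doesn't guarantee one depth of surface liquid. If the cytokine changes fluid secretion, one group's particles will start more dilute and farther from the cells. Depth is the likeliest reason that MLE-12, under about 70 µm, passes gold more slowly at first than A549, under less than 10 µm. I can't assume that carries over to cerium oxide, but I can check.

I'll grow about ten extra inserts per condition and draw off their liquid just before exposure. Dividing volume by area gives depth, with 1 µL/cm² equal to 10 µm. For anything thinner than that, I'll record only a maximum.

If the groups match, I can set depth aside. If they don't, I'll raise some of the shallower cultures to the deeper level and measure two-hour transport beside untouched ones.

No change would send me to the cells, their secretions or the coating. A slowdown would justify trying equal depths, without any promise that this will work. In that case, I'll see whether the treatment gap closes before claiming that inflammation alters particle handling.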